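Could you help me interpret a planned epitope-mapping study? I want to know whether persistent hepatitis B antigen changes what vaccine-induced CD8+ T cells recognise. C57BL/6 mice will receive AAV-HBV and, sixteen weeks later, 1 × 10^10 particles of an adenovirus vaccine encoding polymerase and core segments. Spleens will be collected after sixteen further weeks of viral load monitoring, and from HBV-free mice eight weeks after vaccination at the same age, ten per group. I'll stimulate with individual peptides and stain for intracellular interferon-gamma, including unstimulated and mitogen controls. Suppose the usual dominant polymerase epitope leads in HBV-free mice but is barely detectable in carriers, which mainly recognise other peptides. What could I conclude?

Let's follow a T cell specific for the dominant polymerase epitope. In an HBV-free mouse, it is primed, expands over two to three weeks and settles into memory. By week eight, the main contraction is over. Would another eight weeks alone make it disappear? We would need that population to collapse selectively while its neighbours survived. Adenovirus vectors persist at low levels and sustain durable CD8 responses, so we might expect a modest decline, but hardly a fall from dominant to barely detectable. The unequal intervals weaken comparisons of absolute magnitude much more than this reversal of rank.

In a carrier, our cell meets its peptide repeatedly on hepatocytes, in a tolerising environment, possibly for months before vaccination. It may be deleted, become exhausted or stay in the liver. Cells recognising less efficiently presented peptides escape much of that pressure and can expand after vaccination.

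Now we remove the spleen and offer peptide for a few hours. A functional memory cell makes interferon-gamma, whereas an exhausted one may stay silent and a liver-retained one never reaches our well. Responses to other peptides show that the assay worked, but cannot distinguish those fates.

We can reasonably conclude that HBV carriage shifts the functional splenic CD8 response away from the usual dominant epitope towards otherwise subdominant ones. Timing is an unlikely explanation. To learn whether the missing cells are deleted, silent or relocated, we would add tetramer staining of spleen and liver.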